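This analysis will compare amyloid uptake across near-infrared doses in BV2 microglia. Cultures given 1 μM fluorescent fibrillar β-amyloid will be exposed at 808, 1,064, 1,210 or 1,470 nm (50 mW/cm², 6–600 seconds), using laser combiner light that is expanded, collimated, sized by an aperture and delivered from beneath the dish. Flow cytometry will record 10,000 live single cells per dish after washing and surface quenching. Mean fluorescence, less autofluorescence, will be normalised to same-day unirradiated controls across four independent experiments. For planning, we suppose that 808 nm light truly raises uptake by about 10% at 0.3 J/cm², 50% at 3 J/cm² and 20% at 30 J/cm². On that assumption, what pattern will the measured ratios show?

At 50 mW/cm², your three doses take 6, 60 and 600 seconds. An expanded beam can still be brighter at its centre, so individual cells may receive different doses. However, the aperture trims the dim edges, and varying the time keeps the same profile at every dose. Residual variation of perhaps tens of percent is small beside tenfold dose steps. With the spot covering the culture, it could soften the peak slightly but should not reorder the results.

Heating also looks minor at 808 nm. Water absorbs roughly 2% per centimetre there, so a few millimetres of medium would warm by only about 0.15 °C at 30 J/cm², even without cooling. At 1,470 nm, most of the light is absorbed within a millimetre of the cells, and long exposures could add several degrees or more. Measure that temperature before interpreting that wavelength, though it does not affect the 808 nm prediction.

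Running out of amyloid could compress an increase, but 1 µM supplies about 4.5 µg/mL, or roughly 10 to 20 pg per cell at ordinary densities. Cells are unlikely to consume most of that in a typical uptake period. Washing, quenching and autofluorescence subtraction should then leave a signal approximately proportional to internalised material.

You should see 808 nm ratios of about 1.1 at 0.3 J/cm², 1.5 at 3 J/cm² and 1.2 at 30 J/cm². That is a biphasic pattern peaking at the middle dose, with the 10% rise the hardest to distinguish from the control.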